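A cold spin is meant to clear debris from protein mixtures. But particles of the immune protein BAFF, bound to a soluble receptor, precipitate on ice for unknown reasons. Keeping only the liquid loses nearly all the complex.

Ethanol is meant to release dye from stained bacterial films for measurement. Treated films can retain more than controls, concealing increased staining. In both procedures, some target occupies a fraction that nobody reads.

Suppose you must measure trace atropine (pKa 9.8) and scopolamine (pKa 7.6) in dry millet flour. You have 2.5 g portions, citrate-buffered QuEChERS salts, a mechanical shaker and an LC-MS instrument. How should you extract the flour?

Ask which fraction would go unread, since any target there is missed. Customarily, dry foods receive water and acetonitrile, which the salts separate.

| Case | Read | Unread | Reason for loss |
|---|---|---|---|
| BAFF | Supernatant | Pellet | Cold precipitation |
| Film | Ethanol | Vessel wall | Retained dye |
| Millet | Acetonitrile | Water layer | Possibly charge |

At citrate's pH of about 5, both alkaloids are cations, so traces could escape detection. Added water markedly weakens their signals in spiked tea, probably by retaining them. Millet needs its own test.

Whereas the pellet and dye are recovered afterward, here you avoid creating the extra fraction:

- Shake each portion for 30 minutes in 20 mL of acetonitrile alone, then add about 1.6 g of salts.
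- Compare raw areas from spiked flour, dry and hydrated, at equal acetonitrile volumes.
- Hydrate only if that comparison supports it.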